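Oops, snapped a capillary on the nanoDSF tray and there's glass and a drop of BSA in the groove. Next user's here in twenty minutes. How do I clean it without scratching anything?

Lift the glass out first, then deal with the BSA, since wiping drags shards across the surface. This should take about ten minutes.

- Let the tray cool if you've just run a melt, and put on gloves and eye protection. Remove the other capillaries and, if the tray is designed to lift out, take it to the bench.
- Pick out the larger pieces with plastic tweezers and put them in the sharps bin.
- Wick up the drop with the corner of a lint-free wipe. Lift fine fragments by dabbing with a damp swab, using a fresh one each time.
- Shine a phone torch along the groove at a low angle and look for glints.
- Once the glass is gone, wipe gently along the groove with a swab dampened with deionised water, then with ethanol. Water goes first because alcohol can leave BSA stuck on as a film.
- Let it air dry for a few minutes.

Avoid metal tools, squirting liquid into the instrument, and compressed air, which can blow glass towards the optics.

To check, put water-filled capillaries in that position and its neighbours and run a discovery scan. They should lie flat and look alike. Extra fluorescence calls for another water wipe, while a capillary that rocks suggests leftover glass. If a shard is wedged or has fallen inside, tell the instrument manager before the next run.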